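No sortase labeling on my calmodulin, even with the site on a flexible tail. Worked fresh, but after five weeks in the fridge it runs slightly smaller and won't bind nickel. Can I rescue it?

Probably not this batch. A trace protease has most likely clipped the flexible tail. Assuming the usual layout, with the His tag just beyond a C-terminal sortase motif, one cut in or before the motif explains the smaller size, lost nickel binding and failed labeling. More sortase won't restore the site.

Intact mass will confirm this and locate the cut. If you compare old and fresh protein on a gel, add EGTA to both, since calcium alone shifts calmodulin's mobility.

I would make a fresh prep:

1. Purify it cold and quickly, with EDTA-free protease inhibitors in the lysis buffer.
2. Follow nickel with phenyl Sepharose to reduce protease carryover, loading in about 2 to 5 mM calcium and eluting with 5 mM EGTA in calcium-free buffer.
3. Exchange into reaction buffer and label within a day or two. Include 5 to 10 mM calcium if your sortase needs it.
4. Flash-freeze single-use aliquots and store them at −80 °C, including the labeled protein, whose tail can still be clipped.

Since the construct worked fresh, only redesign it if clipping recurs quickly, in which case shorten the linker and remove any lysines or arginines near the cut. The old batch may still serve as unlabeled calmodulin if its mass shows an intact core.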